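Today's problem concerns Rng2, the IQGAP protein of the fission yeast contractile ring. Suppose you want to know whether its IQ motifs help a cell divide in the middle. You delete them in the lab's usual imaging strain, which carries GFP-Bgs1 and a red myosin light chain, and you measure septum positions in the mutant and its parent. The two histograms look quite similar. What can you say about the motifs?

Most of you would test the difference and call the motifs nearly dispensable, since both strains carry the same tags. But a shared tag cancels only if it affects both strains equally. GFP-Bgs1 partially suppresses ring sliding and septation defects in cells lacking the paxillin Pxl1. Wild-type septa are already centered, so the gap narrows and Pxl1 looks less important than it is. The fusion reportedly helps the rng2 IQ deletion too. That evidence is thin, so check it yourself.

Grow wild type and mutant, each with and without GFP-Bgs1, keeping the red marker throughout. Stain with Calcofluor White. Measure cell length L and the distance d from septum to nearest tip, calculate 100 × (L/2 − d)/L, and find the fraction of septa more than 10% off center.

Take your effect size from the pair with untagged Bgs1. Then subtract that difference from the tagged pair's difference, with a confidence interval across replicates. A negative value indicates suppression. Until you have done this, similar histograms cannot show that the motifs matter little.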